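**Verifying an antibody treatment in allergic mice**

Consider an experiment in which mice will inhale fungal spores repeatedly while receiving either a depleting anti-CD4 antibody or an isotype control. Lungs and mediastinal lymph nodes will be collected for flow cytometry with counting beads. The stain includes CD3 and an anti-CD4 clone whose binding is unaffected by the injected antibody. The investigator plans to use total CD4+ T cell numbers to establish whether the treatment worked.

A total reports depletion faithfully as long as no other population expands inside the same gate. That condition fails for dendritic cells during repeated CD11c-directed toxin treatment in fungal allergic lung. There, CD64+ inflammatory dendritic cells increase and conceal the loss of conventional subsets, so each must be counted separately.

In the present experiment, the target is the CD4+ T cell. Inflammatory dendritic cells lack CD3 and fall outside the T cell gate, so their abundance has no bearing on the count. The staining antibody also remains able to detect any surviving targets. The ordinary check is therefore appropriate.

Gate live, single CD3+CD4+ lymphocytes, use the beads to convert events to cells per organ, and compare treated mice with the equally challenged isotype group. Assess lung and lymph node separately. Effective treatment lowers the total at both sites, and dendritic cell subset stains add nothing to this question. When both totals fall, accept that the antibody acted and state the size of the reduction.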